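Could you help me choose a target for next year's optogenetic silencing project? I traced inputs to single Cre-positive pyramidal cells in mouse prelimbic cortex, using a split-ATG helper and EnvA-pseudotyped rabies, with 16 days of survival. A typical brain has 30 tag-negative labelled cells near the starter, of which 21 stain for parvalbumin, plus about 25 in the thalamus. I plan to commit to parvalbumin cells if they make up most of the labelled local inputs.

Most people would divide 21 by 30 and commit on the strength of 70%. However, some of those cells may have no connection to your starter. Without Cre, even a split-ATG helper can make enough TVA to let tracer in, yet too little tag to stain. This background can be as large as one starter's local input count, and it could favour one cell type.

1. Inject several Cre-negative littermates using the same batches, doses and coordinates. Wait the same 16 days, since labelling accumulates, and sample identically.
2. Count their local cells and confirm that the thalamus is empty. Subtract the control mean from your local totals only.
3. Take the highest control count, Bmax, and charge it all to parvalbumin cells. With C parvalbumin cells among L local cells, calculate (C − Bmax)/(L − Bmax) for each brain. If L does not exceed Bmax, report that brain as locally indistinguishable from background.

Your typical brain keeps its majority only if Bmax is below 12. Commit if the majority survives comfortably across brains, because a few controls do not set a strict ceiling.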